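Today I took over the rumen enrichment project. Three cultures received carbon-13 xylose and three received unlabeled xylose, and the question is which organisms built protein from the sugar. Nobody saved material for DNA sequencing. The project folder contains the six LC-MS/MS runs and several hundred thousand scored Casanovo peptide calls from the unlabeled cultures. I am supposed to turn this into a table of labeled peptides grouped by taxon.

My instinct is to use every call so that nothing gets missed. Yet wrong calls might outnumber right ones roughly tenfold, and some will be equal-mass variants shaped to these particular spectra. If one outranks the real peptide, decoys probably won't expose it. I could delete it later, but I would still lack the correct identification.

So the selection has to happen up front. I'll merge the calls, take those above 0.99, and search them as whole peptides at a 1% false discovery rate before running MetaProSIP. Some good calls will go, though I may well recover more by clearing away their rivals.

That threshold has a narrow evidence base, so I'll also run complete searches at 0.95, 0.98 and 0.995 and see which spectra change hands. I'll settle on whichever produces the most labeled peptides that recur in two or more cultures and match proteins from believable rumen organisms.

For the table, I'll use lowest common ancestors with leucine and isoleucine merged, listing a taxon only when three replicated peptides support it. Scarce organisms may still be invisible.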